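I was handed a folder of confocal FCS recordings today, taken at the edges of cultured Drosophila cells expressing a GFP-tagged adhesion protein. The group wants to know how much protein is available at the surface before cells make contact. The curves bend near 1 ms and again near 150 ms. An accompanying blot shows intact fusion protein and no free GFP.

The focus spans about 2 µm in depth, so I am also watching cytoplasm. A clean blot still allows intact protein diffusing on internal membranes. If I call the first bend blinking, I could count that pool as surface protein. I'll fit the sum of slow 2D and fast 3D diffusion, times a microsecond photophysics factor, and use only the slow share for the surface. This reading comes from adrenergic receptors, so I'll check it by doubling the pinhole diameter. A longer fast time means diffusion, while an unchanged one means photophysics.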